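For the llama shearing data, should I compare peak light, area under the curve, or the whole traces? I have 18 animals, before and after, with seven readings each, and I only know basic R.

Use area under the curve as your main outcome. It uses all seven readings, is less noisy than the peak, and gives one before and after comparison per llama.

Subtract unstimulated readings if you have them. With a data frame d containing animal, stage ("before" or "after"), minute and light, run:

```r
d <- d[order(d$animal, d$stage, d$minute), ]
auc <- function(x) sum(diff(x$minute) *
  (head(x$light, -1) + tail(x$light, -1)) / 2)
a <- sapply(split(d, d$stage), function(s)
  sapply(split(s, s$animal), auc))
t.test(log(a[, "after"]), log(a[, "before"]), paired = TRUE)
```

Applying exp() to the mean difference and its confidence limits gives the after/before ratio, so 0.75 means a 25% drop. Every trace must cover the same time span. If any areas are zero or negative, use a paired Wilcoxon test on the unlogged values.

- Peak light is a useful secondary measure, although seven readings can miss the true maximum.
- Whole traces are worth modelling only if your question concerns the response's shape or timing, which needs a mixed model.

Plot each llama's two curves first to catch odd readings and check that they turn downward, since time to peak varies with species and protocol. If they are still rising, skip the peak and report the area as early output only, because a slow response could look weak. If you have neutrophil counts, also analyse area per neutrophil, because shearing stress can change cell numbers.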